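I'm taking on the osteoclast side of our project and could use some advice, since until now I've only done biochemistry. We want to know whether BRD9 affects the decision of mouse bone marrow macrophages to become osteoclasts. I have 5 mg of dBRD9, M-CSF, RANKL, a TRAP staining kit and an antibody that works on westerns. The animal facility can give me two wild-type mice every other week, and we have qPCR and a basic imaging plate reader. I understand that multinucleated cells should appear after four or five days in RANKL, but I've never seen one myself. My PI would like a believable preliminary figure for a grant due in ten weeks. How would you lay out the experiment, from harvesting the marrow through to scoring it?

I'd compare dBRD9 with vehicle across three independent harvests, using your first pair of mice for practice.

1. Flush femurs and tibias and culture overnight in alpha-MEM with 10% FBS. Grow the nonadherent cells for three days on petri dishes with 30 ng/mL M-CSF.
2. Blot BRD9 after 6 and 24 hours with 10 to 1,000 nM dBRD9. Choose the lowest dose giving near-complete loss.
3. Seed 10,000 cells per well in 96-well plates, in triplicate. Pretreat even if degradation is fast, since BRD9 could act in the first hours of RANKL signaling. Try 24 hours and confirm loss in a parallel dish, then add 50 to 100 ng/mL RANKL, keeping M-CSF and dBRD9. Refresh everything every two days.
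4. Include matched DMSO and no-RANKL wells, and check cell numbers with dBRD9 in M-CSF alone. Compare continuous treatment with dosing from day 2 to help separate commitment from fusion.
5. Measure Nfatc1, Dcstamp and Ctsk on days 0, 2 and 4, and confirm BRD9 stays depleted.
6. Stain when controls show huge, flat cells like fried eggs. Check daily from day 3, since they die soon after fusing.
7. Count TRAP-positive cells with at least three nuclei, blinded, treating each mouse as one replicate.

If controls fuse poorly, adjust density first, then try fresh RANKL or another serum lot. For the figure, show the blot, images, paired counts and qPCR.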